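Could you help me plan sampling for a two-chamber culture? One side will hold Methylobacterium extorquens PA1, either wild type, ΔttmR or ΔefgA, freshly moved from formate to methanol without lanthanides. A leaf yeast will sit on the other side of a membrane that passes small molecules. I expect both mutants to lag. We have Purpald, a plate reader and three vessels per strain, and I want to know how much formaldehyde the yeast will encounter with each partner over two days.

Sample the liquid in the yeast chamber and assay its supernatant, because that is the formaldehyde the yeast encounters.

Supernatant misleads when it is used to infer buildup inside the bacteria. After this switch, both mutants reach several times the wild-type external level, although ΔttmR keeps a normal internal pool and stays viable. Explaining their lags would therefore take lysates and viability measurements. Your question concerns what reaches a neighbor, which the medium answers directly.

1. Grow all the starters on formate in the same way, and inoculate at equal density. Keep lanthanides out as planned, since either lanthanum or prior acclimation to methanol removes ΔttmR's clear excess release.
2. Include a vessel with yeast and methanol medium but no bacteria. This gives you the background from everything except the partner.
3. Take small samples at transfer and every few hours through the lag and into growth, so that you catch a passing peak. Sample the bacterial chamber too if you want to see how quickly the two sides equalize.
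4. Spin each sample promptly and move the clear liquid to a fresh tube. Cells left in it could go on making or consuming formaldehyde.
5. Prepare formaldehyde standards and a blank in the same medium.
6. Mix 50 µL of each sample or standard with 50 µL of 34 mM Purpald and incubate for 20 minutes. Add the same volume of 33 mM periodate to every well, then read at 550 nm.
7. Convert absorbance to concentration with the standard curve. Dilute and repeat any sample above its range.

Plot the yeast-side concentration against time for each vessel, with the background beside it. Report the peak and the area under each curve as the yeast's exposure, and compare the three partners on those values.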